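Dear colleague,

Capping cysteine with N-ethylmaleimide is meant to preserve the free amino acid for measurement. Unfortunately, it also captures cysteine that was reversibly bound to pyruvate, so the answer comes out high and a real decrease can go unseen.

Microbiologists have a related difficulty when they ferment digested foods. Acids already in the digest are absent from the water control, and get scored as bacterial output. Both methods give one source the credit for two, which brings me to your proposal.

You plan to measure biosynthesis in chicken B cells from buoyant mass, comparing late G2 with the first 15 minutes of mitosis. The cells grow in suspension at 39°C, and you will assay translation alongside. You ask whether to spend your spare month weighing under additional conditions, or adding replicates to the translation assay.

Your slope may have two sources as well. Animal cells swell in early mitosis, and accompanying solutes could be your bound cysteine or imported acid, making biosynthesis look too fast. I only suspect this in chicken cells, as the evidence comes from mouse lymphoblasts.

Choose the extra weighing. Swelling can drive the rise even when translation increases, so establishing that increase more precisely settles nothing. Compare vehicle with EIPA, trying 10 µM from one to four hours before mitosis. Find a dose that stops swelling and spares G2 growth, and confirm that translation is unaffected. Should the extra gain then disappear, report it as swelling-associated, and report translation separately.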